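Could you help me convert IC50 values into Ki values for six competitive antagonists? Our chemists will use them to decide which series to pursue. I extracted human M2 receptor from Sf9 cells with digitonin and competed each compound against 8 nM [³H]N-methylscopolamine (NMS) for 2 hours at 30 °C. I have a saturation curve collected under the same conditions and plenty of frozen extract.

Hold off on the conversion, because Ki = IC50/(1 + [L]/Kd) requires equilibrium. In this extract, NMS binding peaks at around 20 minutes, then sinks to a level that holds from 9 to 21 hours. Sites appear to shift slowly toward lower affinity, even though dissociation looks single-exponential. Your 2-hour readings fall on that descent, so both the IC50 values and the Kd are suspect.

1. Follow specific binding at 2, 10, and 80 nM NMS, sampling often in the first hour and then at 3, 6, 9, 15, and 21 hours.
2. Confirm that each trace settles above zero. A loss that never stops would suggest inactivation.
3. Repeat the saturation curve at about 15 hours, expecting a Kd near 10 nM. The settled time-course values should lie on it.
4. Rerun the competition curves at 15 and 21 hours, since a slow competitor may need longer than NMS alone.
5. Once the IC50 values stop changing, convert them using the new Kd and the free NMS concentration as [L].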